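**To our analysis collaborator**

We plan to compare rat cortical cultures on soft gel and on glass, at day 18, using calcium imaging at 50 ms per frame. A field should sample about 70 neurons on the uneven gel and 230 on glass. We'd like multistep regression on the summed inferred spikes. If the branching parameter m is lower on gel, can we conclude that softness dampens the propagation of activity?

**Reply**

Your surfaces change how much you can see, as well as what the cells experience. When a derived index also responds to a side effect like that, it can separate groups that are alike in the property you care about. Reflectance indices can make one face of a wheat leaf seem wetter than the other, probably through differences in structure or composition.

Here the side effect is cell count. I suspect it would lower the gel estimates, and softness would get the blame.

This estimator's protection against subsampling can fail when a fixed group of neurons is summed into slow frames. Simulated values fall severely short below roughly 100 neurons, though your cultures need their own curve. Please capture more cells on gel. I'll plot m against random subset size on both surfaces, then compare them at one count beyond the rise, provisionally at least 125. A real effect should persist there.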